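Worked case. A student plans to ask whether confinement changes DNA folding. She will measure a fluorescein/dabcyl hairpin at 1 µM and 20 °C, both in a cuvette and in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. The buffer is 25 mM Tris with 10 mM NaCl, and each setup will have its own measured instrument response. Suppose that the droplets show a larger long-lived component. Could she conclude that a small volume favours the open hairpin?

Differences in detector timing come to mind first, but fitting each decay with its own instrument response accounts for them.

The comparison, however, changes two things together. Dividing a solution into small compartments also exposes it to a great deal of boundary. Any influence of that boundary is then easily credited to size, and using an identical solution on both sides does not separate the two.

In these droplets, low salt distorts the hairpin's decay, even though the cuvette decay does not respond to salt. The oil–water interface is implicated, but the mechanism is unresolved, and the distortion cannot be assumed to go in either direction. At 10 mM NaCl, her larger component could therefore be a peculiarity of the carrier and buffer, mistaken for a general property of confined DNA.

She could not draw her conclusion. Because higher salt removes this distortion, she should begin at 150 mM NaCl, in 25 mM Tris at pH 7.5 with 0.2 mM MgCl2, in both formats. A difference that vanishes there gives no evidence that volume alone opens the hairpin. If one remains, she should raise the salt further in both, and then try a better-passivating surfactant, before attributing anything to confinement.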